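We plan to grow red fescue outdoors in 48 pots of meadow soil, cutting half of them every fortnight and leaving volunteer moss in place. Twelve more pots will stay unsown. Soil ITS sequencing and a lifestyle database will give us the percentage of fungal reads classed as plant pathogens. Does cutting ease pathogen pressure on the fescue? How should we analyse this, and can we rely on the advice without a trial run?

A read counts as "pathogen" because its genus typically attacks some plant. With d reads from the dominant responding taxon, r from the remaining pathogens and N fungal reads in all, a pot's share is d/N + r/N. The mean cutting effect is therefore:

change in share = change in d/N + change in r/N.

The first term can supply nearly everything, even if that taxon never infects fescue. So list the abundant variants, find the responders, and refit using r/N. Report both effect sizes with their intervals, since a larger P value alone does not show that an effect has gone. Then verify the leading taxa's names and look up their hosts. Absence from unsown pots cannot identify a host, because sowing can also alter shade, moisture and moss.

The arithmetic and refit need no trial run. Whether one taxon dominates your result must be checked, as that pattern is established for only one grass and soil. Examining moss and fescue separately for infection is worth trying when the host is doubtful, but may not settle it.

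Test fescue mechanisms if the effect persists among plausible fescue pathogens. If it fades, attribute it mostly to the removed taxon, and seek infection if its host is uncertain.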